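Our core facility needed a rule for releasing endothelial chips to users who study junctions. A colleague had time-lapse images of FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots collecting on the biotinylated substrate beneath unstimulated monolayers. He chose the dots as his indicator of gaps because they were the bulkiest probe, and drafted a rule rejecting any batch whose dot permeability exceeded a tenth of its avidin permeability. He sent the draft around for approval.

This rule could reject every good batch. It assumes that dots and proteins compete for the same openings, but these dots appear to cross the cell bodies and escape junctional sieving. A sound monolayer can give an apparent dot permeability around four times its avidin value, far above his cutoff. The release rule should rest on the two proteins, and he can build it as follows.

1. Use unseeded channels to verify that brightness is proportional to concentration and that binding capacity greatly exceeds the tracer delivered.
2. Run each probe over cells at about 0.1 µM in 1% albumin, noting the luminal intensity I₀.
3. Record the substrate signal I every two minutes for about twenty minutes, with a short flush before each image. His existing series will serve if they were collected this way.
4. Fit the slope, since captured tracer accumulates, and compute P = (dI/dt)(V/A)/I₀. For width a and height b, V/A = ab/[2(a+b)]. Both intensities must represent amounts in the same channel segment.
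5. On chips set aside for testing, finish with 10 nM platelet-activating factor to bring out the faint protein deposits. Superimpose cell borders and nuclei. Expect avidin along junctions, the large protein at three-cell corners, and dots across cell bodies but away from nuclei.
6. Set acceptance limits from the protein permeabilities and their ratio in chips with continuous junctional staining.

Dot values can be logged separately. They remain apparent until cell removal or a biotin-free control confirms capture, because dots lodged in thin cytoplasm give a similar picture. If they rise while avidin holds steady, he should examine the glycocalyx with lectin, since its loss may increase dot passage without opening junctions.

The evidence for the dot route is narrow, covering one formulation and one cell type without flow across the wall. His own overlays will show whether these chips behave similarly.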